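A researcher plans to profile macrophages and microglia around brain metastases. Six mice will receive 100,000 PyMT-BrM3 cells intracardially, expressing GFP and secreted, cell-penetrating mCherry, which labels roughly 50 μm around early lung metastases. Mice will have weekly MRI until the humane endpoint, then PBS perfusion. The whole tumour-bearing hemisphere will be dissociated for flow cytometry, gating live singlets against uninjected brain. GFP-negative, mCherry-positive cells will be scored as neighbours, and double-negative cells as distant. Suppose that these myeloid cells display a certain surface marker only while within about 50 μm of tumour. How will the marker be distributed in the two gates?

Your 50 μm calibration comes from early lung lesions, whereas you will sample brain after weeks of growth. The marker reports where a cell is now, while mCherry reports uptake and retention. Larger lesions supply more protein for longer, oedema and interstitial flow can spread it, and myeloid cells can ingest labelled debris and move. Because mCherry tolerates lysosomal acidity better than GFP, those cells can still pass your GFP-negative gate.

The spread need not be dramatic. As a rough illustration, extending labelling from 50 to 150 μm around a lesion of 500 μm radius puts about 70% of the labelled surrounding volume outside the true neighbourhood. Macrophages within the tumour would lessen that dilution, but spread on this scale is plausible by endpoint.

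Uninjected brain cannot cancel this error, since it contains no mCherry source. It also lacks the extra autofluorescence of activated phagocytes, which probably adds a smaller number of false positives.

I would expect the mCherry-positive gate to be mixed, containing marker-positive true neighbours and a substantial marker-negative population, while the double-negative gate remains mostly marker-negative. You should see enrichment, but it will understate how tightly the marker depends on proximity and could suggest two kinds of neighbour. Before interpreting the gates as distances, measure mCherry and the marker against distance from GFP-positive tumour in endpoint sections. Harvest earlier if labelling is broad, and set background using tumours expressing GFP alone.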